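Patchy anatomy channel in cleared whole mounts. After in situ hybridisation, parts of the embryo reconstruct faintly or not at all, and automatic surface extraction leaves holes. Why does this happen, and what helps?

The likeliest cause is the purple NBT/BCIP precipitate absorbing the excitation light and autofluorescence that provide your anatomy. Compare the holes with the transmission reconstruction to check.

- If they follow the stain, develop future embryos to a lighter blue, or use fluorescent tyramide detection without glutaraldehyde. For existing scans, normalise and combine the stain and anatomy volumes before extracting the surface.
- If unstained regions are also faint, autofluorescence is probably weak after processing. Try other filter sets, longer exposures, or postfixing in 4% PFA with 0.1 to 0.2% glutaraldehyde.
- If signal fades with depth or the embryo looks cloudy, repeat dehydration in fresh absolute methanol and clear longer in BABB.

For remaining holes, use a lower threshold, morphological closing and manual correction. An unstained littermate gives a useful reference for the true outline. If you later warp these scans, check overlaps near the holes on sections, since signal from a thin, obscured landmark epithelium can map into the tissue beneath.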